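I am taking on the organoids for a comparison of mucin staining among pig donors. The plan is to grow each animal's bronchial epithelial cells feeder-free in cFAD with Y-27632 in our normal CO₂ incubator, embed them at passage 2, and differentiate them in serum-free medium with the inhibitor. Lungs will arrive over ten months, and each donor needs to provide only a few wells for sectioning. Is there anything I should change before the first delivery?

Ten months of pig airway culture makes me think about oxygen. When these cells are expanded feeder-free with Y-27632 in room-air oxygen for around 30 passages, they can form organoids that later fall apart, with no warning from their growth or p63 staining. If I were carrying a single isolate through the whole project, I would start it at 2% O₂.

But the ten months describe the delivery schedule. Each donor's cells go into matrix at passage 2, and ambient expansion is fine for differentiation at that stage. I need only a few wells per animal, so there is no pressure to keep passaging for numbers either.

What the comparison needs from me is consistency. I will use the same seeding density, differentiation time and staining procedure for every donor, and look at the organoids before fixing them. I will also freeze spare cells at the first split so that repeats can be done at the same passage. The plan stands, and I will use our normal incubator.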